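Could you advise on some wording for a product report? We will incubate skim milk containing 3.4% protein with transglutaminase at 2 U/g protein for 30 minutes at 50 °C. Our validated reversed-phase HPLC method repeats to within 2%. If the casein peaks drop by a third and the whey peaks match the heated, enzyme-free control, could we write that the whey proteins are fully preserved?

**Reply:** That sentence would depend on each peak still containing one substance after you have filled the sample with related ones. Molecules can differ greatly and still coincide on a single scale, and their total is then attributed to the one you expected. Antibody makers meet this when two heavy-chain fragments pair up: the useless dimer looks like the correct product on a gel and inflates its apparent purity.

In your milk, a third of the casein would have left its peaks, which is more material than all the whey protein. A small share arriving under the whey peaks could cancel a real loss, and do so very repeatably. You would be certifying protein that had reacted.

So you could report only the areas, with preservation unconfirmed. After this treatment, whey peaks can actually gain area while monomers are being lost, probably because cross-linked products elute in the same windows. To say more, run identically heated 0, 1, 2 and 3 U/g samples on non-reducing 4–20% SDS-PAGE with milk protein standards. Claim no meaningful monomer loss only if calibrated densitometry supports it at the precision your report needs.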